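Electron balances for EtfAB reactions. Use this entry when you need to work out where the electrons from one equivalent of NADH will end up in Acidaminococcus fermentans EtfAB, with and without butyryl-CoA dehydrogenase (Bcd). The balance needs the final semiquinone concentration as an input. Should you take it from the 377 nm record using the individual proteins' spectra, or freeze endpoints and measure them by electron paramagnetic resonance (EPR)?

Choose EPR. Bcd raises radical yield while the trace stays nearly flat, so absorbance could misassign about one electron per EtfAB.

1. Freeze replicate, matched endpoints with and without Bcd, because the gain's size is uncertain.
2. Record at 130 K with identical, nonsaturating settings, so that signals are comparable.
3. Calibrate double integrals against dithionite-titrated standards to obtain concentrations.
4. Compare preformed semiquinone plus Bcd with the summed separate spectra before fitting other species, since binding probably weakens the radical's absorbance.
5. Enter the EPR count in the balance, at one electron per semiquinone.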